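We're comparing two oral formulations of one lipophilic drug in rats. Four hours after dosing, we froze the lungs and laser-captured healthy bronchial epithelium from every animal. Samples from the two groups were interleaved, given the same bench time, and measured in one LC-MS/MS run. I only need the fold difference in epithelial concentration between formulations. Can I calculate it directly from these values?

Yes, you can. Microdissection distorts a ratio when its two sides lose different fractions of drug, as can happen with lesion versus normal lung. Such comparisons need homogenates of each tissue as a reference. You have the same drug in the same tissue under identical handling, so any proportional loss should cancel.

Log-transform the concentrations, using one value per rat. Calculate the difference between group means and its Welch confidence interval, then exponentiate to get the fold difference. That ratio holds even if the absolute concentrations run low.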